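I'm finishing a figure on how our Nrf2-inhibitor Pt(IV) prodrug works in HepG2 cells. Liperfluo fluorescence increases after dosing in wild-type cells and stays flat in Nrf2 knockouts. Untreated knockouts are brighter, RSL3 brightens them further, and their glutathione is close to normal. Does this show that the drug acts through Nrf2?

Not yet, because the deletion might also hinder the prodrug's reduction. Brighter baselines and RSL3 leave that possibility open, as does normal glutathione, since protein cysteines can drive activation.

Add dose-matched free cisplatin, which bypasses reduction. Above all, compare both genotypes over time for total cellular platinum and, by LC-MS, intact prodrug and released inhibitor. Equal uptake with lower release reveals impaired activation. If both are equal, your interpretation is supported. Published evidence is mixed, so check your molecule before labeling the figure.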